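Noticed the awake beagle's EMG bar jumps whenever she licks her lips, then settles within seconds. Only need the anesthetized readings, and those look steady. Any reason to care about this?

No, that's normal, and you can carry on. The EMG bar reflects high-frequency activity picked up by the EEG electrodes, which sit over or close to a dog's large temporal muscles. Licking, swallowing and ear movements all produce signals much bigger than the EEG. A jump that coincides with a lick and settles within seconds is what a working setup should show, and it has no bearing on your anesthetized readings.

It would only matter if you later wanted an awake baseline, because muscle activity can push the depth index upward. In that case, take a minute or two while she is resting quietly, and leave out each lick plus the following 30 seconds or so, since the index is smoothed and lags behind the bar.

During anesthesia, just glance at the EMG bar when you take each reading and note it alongside the value. If it rises and stays up, especially with a rising index, check her jaw tone, palpebral reflex and end-tidal agent or infusion, as she may be getting light. With a low bar and steady readings, there's no need to move the electrodes or change any filters.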